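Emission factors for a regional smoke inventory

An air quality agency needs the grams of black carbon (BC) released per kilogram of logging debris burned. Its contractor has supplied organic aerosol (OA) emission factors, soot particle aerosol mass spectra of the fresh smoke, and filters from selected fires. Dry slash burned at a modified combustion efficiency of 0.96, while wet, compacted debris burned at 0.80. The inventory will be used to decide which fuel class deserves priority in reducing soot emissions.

In smoldering smoke, most of the carbon cluster signal may come from material that was not black carbon when it entered the instrument. The probable source is organic matter charred in the laser beam. It appears as C₅⁺ and heavier ions, with C₅⁺ the strongest, and neither background subtraction with the laser off nor finer peak fitting removes it. Counting all clusters could overstate the wet debris emission factor by an order of magnitude and misdirect the agency's effort. The conventional C₁⁺–C₅⁺ range retains the largest false contribution.

BC should therefore be quantified from C₁⁺ through C₄⁺ alone, for both fuel classes.

1. Resolve the cluster series out to C₂₅⁺, distinguishing C₅⁺ from the organic ion C₂H₄O₂⁺ at m/z 60.

2. Retain the carbon ions at m/z 12, 24, 36 and 48. Scale the first from C₃⁺ according to the calibrant, since organics interfere with it.

3. Divide their nitrate-equivalent total by the product of collection efficiency and BC's relative ionization efficiency, determined with that same set of ions.

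4. Form BC/OA entirely from matching laser-on data.

5. Examine how the share of cluster signal in C₅⁺–C₂₅⁺ varies with combustion efficiency. A share near 90%, led by C₅⁺, is the warning sign.

6. For each fuel class, compare the restricted and unrestricted ratios with thermal-optical EC/(1.8 × OC). Here EC is elemental carbon, and OC is organic carbon less the vapor collected on quartz behind Teflon. A measured OA/OC is preferable to 1.8.

7. Calculate the emission factor as EF(BC) = (BC/OA) × EF(OA), making sure that both OA values are on a consistent basis.

The filter comparison matters because the cutoff has had little validation across instruments and fuels, and none for absolute BC mass. A single-particle soot photometer is a weaker reference, as its own laser may also char organics.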